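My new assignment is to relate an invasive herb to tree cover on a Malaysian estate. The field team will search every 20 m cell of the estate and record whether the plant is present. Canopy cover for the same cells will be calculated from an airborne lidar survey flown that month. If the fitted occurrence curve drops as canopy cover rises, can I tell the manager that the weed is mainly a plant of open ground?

These cover values come from laser pulses, with the share intercepted by the canopy giving a physical measurement for each cell. The plant records come from searching the whole estate, so absences are observed as well as presences.

When would I distrust a falling curve? I would distrust it if the horizontal axis were a consensus land cover score. Such scores blend actual cover with agreement among several classified maps, so the low end mixes open places with places the maps dispute. Those disputed places can also be patchy ground where collectors tend to go.

Neither complication exists in my data. No maps are being combined and no classes are being assigned, so a low value means that there is little canopy overhead. Every cell is visited, which leaves no room for collectors to favour particular sites.

I will fit presence against canopy cover and interpret the curve in the ordinary way. If it falls, I will tell the manager that the weed occurs mainly on open ground and recommend starting control in the open cells.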